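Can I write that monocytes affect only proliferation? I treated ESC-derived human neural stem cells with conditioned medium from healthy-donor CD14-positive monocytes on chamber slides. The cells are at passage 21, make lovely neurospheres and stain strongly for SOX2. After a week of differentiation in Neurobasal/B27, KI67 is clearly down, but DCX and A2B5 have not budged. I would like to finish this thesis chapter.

Not yet. Go back to a vial below passage 10 and rerun it in KnockOut DMEM/F-12 with 2% B27.

You have two possible sources of a false negative. Your base can let KI67 fall while hiding increases in both lineage markers. Separately, cells in their twenties can lose the A2B5 response and roughly a third of the DCX increase, however good their spheres and SOX2 look.

Keep Neurobasal/B27 as a comparison and use one conditioned batch for both. Give 5%, 12.5% and 25% for eight days, matching each with medium incubated without monocytes. Include an established differentiation inducer, and repeat independently. Then fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) for each marker, looking for interactions between conditioning and base.

This behaviour has only been explored in one line, so yours might really be unaffected. You can argue that if the young cells respond to the inducer in both media yet stay flat with supernatant. Meanwhile, write: "Lineage markers were unchanged at passage 21 in Neurobasal/B27, although masking cannot be excluded."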